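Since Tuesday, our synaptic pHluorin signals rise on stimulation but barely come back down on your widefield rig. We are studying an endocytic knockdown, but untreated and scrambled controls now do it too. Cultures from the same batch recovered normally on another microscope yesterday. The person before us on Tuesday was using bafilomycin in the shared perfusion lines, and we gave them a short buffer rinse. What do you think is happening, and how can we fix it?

This is almost certainly bafilomycin carryover. It sticks to tubing, survives brief rinses and blocks vesicle reacidification at nanomolar levels, so pHluorin stays bright after retrieval.

1. Replace the tubing, reservoirs and manifold, including any inline heater tubing. Clean the chamber and electrodes with ethanol where compatible, then rinse thoroughly.

2. Test a fresh control coverslip with fresh buffer, since exposed cells won't readily recover.

3. If it persists, apply pH 5.5 MES buffer after stimulation. An elevated signal that resists quenching indicates internalized, unacidified vesicles, so look for remaining contamination. If it quenches, check bath temperature and stimulus settings.

Use the other microscope meanwhile, repeat this rig's experiments since Tuesday, and give bafilomycin its own lines.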